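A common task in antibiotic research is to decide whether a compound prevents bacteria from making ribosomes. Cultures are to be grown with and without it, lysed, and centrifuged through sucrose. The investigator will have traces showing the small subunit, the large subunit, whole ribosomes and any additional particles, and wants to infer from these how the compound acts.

Even drugs with nonribosomal targets can add peaks. Vancomycin generates an unexplained particle near 40S, where genuine 50S precursors sediment, although the evidence is limited to E. coli in one cold growth condition.

Check each system by running vehicle and an unrelated antibiotic beside the compound, with equivalent inhibitory doses, both early and at about one untreated doubling. A shared peak cannot establish specificity by its location. Then ask whether the particle contains immature rRNA, lacks late-binding proteins and matures after washout. Judge these results together with the controls, and never name a precursor from position alone.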